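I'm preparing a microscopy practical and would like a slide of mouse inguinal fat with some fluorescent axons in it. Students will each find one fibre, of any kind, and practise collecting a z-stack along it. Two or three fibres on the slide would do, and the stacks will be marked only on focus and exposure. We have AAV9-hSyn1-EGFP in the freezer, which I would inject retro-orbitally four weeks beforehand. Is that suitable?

Yes, it is. Systemic AAV9-hSyn1 can miss axons positive for tyrosine hydroxylase or CGRP in this depot. Experience varies between labs, so anyone measuring density, class proportions or absence should check their vector by co-staining for the reporter and both markers. Your students need only a few fibres of any class and will conclude nothing about innervation, so even sparse labelling serves them, and the low background helps. Inject the hSyn1 stock as planned, look over the mounted tissue, and mark a few clear axons for the class.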